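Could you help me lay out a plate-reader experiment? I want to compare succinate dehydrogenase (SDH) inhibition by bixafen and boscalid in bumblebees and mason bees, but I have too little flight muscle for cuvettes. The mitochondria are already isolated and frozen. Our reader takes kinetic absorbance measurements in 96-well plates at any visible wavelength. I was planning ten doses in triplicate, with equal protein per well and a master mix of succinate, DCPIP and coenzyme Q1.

Change the master mix before you plan the wells. Coenzyme Q1 competes with both fungicides, just as it would in a cuvette, and could hide more inhibition in one bee than the other. Measure succinate:cytochrome c reductase, which runs on the quinone already in the membranes.

Make a quinone-free mix of 25 mM phosphate at pH 7.4, 0.1 mM EDTA, 1 mM cyanide and 3 µM rotenone. Use a pilot plate to find dilutions that give both bees similar uninhibited SDH activity, and load by those instead of protein.

Give half of each plate 10 mM succinate and the other half 20 mM glycerol-3-phosphate. Preincubate, add identical dose series at equal DMSO, and incubate again. Include vehicle wells throughout and 10 mM malonate blanks on the succinate side. Dispense oxidized cytochrome c to 50 µM, collect initial slopes at 550 nm, and fit IC50s to the corrected rates.

The glycerol-3-phosphate half bypasses SDH while still using endogenous quinone and complex III. A far higher IC50 there points to SDH, whereas similar values mean both complexes may contribute. Check all four pairings, especially those with bixafen, which can affect both complexes in honeybees.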